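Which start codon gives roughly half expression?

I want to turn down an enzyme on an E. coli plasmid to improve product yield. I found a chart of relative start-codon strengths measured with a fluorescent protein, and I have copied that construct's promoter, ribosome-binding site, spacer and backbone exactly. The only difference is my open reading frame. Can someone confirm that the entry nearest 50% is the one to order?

Your one difference, the open reading frame, begins inside the region that the initiating ribosome covers. It can alter local mRNA folding and supply additional starts. Those are likely reasons why codon strengths move severalfold and trade places between genes, including among the three canonical starts. The chart cannot tell you which gives half on yours.

Since yield is your goal, screen for it directly. Look for in-frame starts just after yours, as they could limit how far expression falls. Then replace your start with three randomized bases and verify an even mixture by sequencing. Compare product, any intermediates and biomass with the unchanged strain. With k acceptable codons, the chance of catching one among n colonies is 1 − (1 − k/64)^n, so 100 colonies give 79% for one and 99% for three.

Sequence the best clones, remake them and test again. Only call the result "half expression" after measuring protein. Few genes have been examined this way, so include the chart's suggestion if you want to see how well it transfers.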